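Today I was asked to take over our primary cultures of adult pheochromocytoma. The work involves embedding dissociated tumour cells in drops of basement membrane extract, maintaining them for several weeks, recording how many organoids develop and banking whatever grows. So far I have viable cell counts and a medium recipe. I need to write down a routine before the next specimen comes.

I should build imaging, feeding and collection around the whole well. Organoids may develop beyond the drop from roughly day 14, whereas cells within it mesh together and condense into a separate cluster. Watching only the drop and its edge, I could bank that cluster and discard the organoids. Reports are sparse, so my own edge-to-edge scans, at plating and weekly, must settle the location. I will withdraw medium manually from a bare patch and inspect it, recover medium and floor washings before digesting the gel, and keep clusters out of both the organoid totals and their vials.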